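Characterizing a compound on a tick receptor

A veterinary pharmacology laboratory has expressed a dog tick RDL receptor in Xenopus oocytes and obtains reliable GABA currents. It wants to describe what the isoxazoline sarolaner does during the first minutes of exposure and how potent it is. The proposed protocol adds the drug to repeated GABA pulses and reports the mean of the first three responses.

The proposed mean includes the receptor's very first encounter with the drug, when an allosteric antagonist may potentiate. On Drosophila RDL, 100 nM lotilaner arriving with 1 μM GABA raises the first peak to around 130% of control, and only later peaks drop to around 70%. An average would conceal both effects. Evidence for this behavior is thin and does not extend to sarolaner or ticks, so the laboratory must test for it.

1. Construct a GABA concentration-response curve for the tick receptor and select a concentration around EC10 or below. Desensitization is then limited, and the current has room to grow.
2. Take an oocyte with no history of drug exposure. Establish a steady baseline with five 30-second GABA applications at one-minute intervals.
3. Keeping that rhythm, deliver sarolaner and GABA simultaneously for two to five applications. No drug should reach the cell beforehand.
4. Read the peak and final current of every application. Convert each to 100 × test current / matching current in the last control application. Report the first, second and later applications separately.
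5. In fresh cells, repeat with a known open-channel blocker, which should inhibit during the first application, and an inactive enantiomer, which should remain within about 10% of control. Verify chiral purity, because traces of the active form matter at high doses.
6. Determine potency in another set of oocytes, preincubating for about 75 seconds at each concentration and testing with GABA near EC50.

The potency curve cannot replace the onset recordings, because it would miss any overshoot and may exaggerate early block. A first response reproducibly above both baseline and the enantiomer control indicates potentiation, while a reduced one indicates inhibition from the outset. Either finding describes the expressed receptor under these conditions and does not establish what happens in ticks on a treated dog.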